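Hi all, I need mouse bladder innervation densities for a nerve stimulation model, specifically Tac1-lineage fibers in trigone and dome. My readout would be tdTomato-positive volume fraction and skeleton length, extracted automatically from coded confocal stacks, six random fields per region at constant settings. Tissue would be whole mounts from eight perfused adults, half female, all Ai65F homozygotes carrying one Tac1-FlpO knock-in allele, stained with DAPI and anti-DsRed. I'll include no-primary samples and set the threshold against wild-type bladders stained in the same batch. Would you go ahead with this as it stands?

The measured quantity is tdTomato above a threshold, and it represents Tac1-lineage innervation only if tdTomato appears solely where FlpO has acted. No-primary samples reveal nonspecific secondary binding, while wild-type bladders reveal autofluorescence and anti-DsRed cross-reactivity. Both could look exactly as expected while the experimental tissue contains real tdTomato made without Flp, because wild-type mice have no reporter to leak and omitting the primary says nothing about why the protein is present.

Ai65F places a strong CAG promoter upstream of an FRT-flanked stop cassette. Such cassettes can permit some expression without recombination, and the amount can vary by tissue. Here, two reporter copies would raise any leak, and antibody staining would amplify it. The bladder wall is also largely smooth muscle, with axons occupying little of its volume, so even faint muscle expression above a wild-type threshold could rival the nerve signal. Automated skeletonization would turn those elongated cells into apparent fiber length. Since trigone and dome differ in muscle architecture, the error could even pass for a regional difference in innervation. Such leak is a risk rather than a certainty, but nothing planned measures it.

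The other concerns are smaller. Coded stacks, random fields and constant settings address selection bias, and perfusion removes most blood background. Labeling from transient developmental Tac1 expression is acceptable because the stated target is the lineage. Flp-independent signal, however, would enter the stimulation model as nerves that do not exist.

One control should therefore come before committing the eight animals. Stain bladders from two or three Ai65F homozygotes lacking FlpO, covering both sexes, and run trigone and dome through the identical imaging and extraction pipeline. If their volume fraction and skeleton length are negligible beside those of a first Flp-positive bladder, proceed unchanged. If there is appreciable signal that is clearly dimmer than labeled axons, set the threshold against these reporter-only bladders instead. If the intensities overlap, add a pan-neuronal stain such as PGP9.5 and measure tdTomato only within that mask.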